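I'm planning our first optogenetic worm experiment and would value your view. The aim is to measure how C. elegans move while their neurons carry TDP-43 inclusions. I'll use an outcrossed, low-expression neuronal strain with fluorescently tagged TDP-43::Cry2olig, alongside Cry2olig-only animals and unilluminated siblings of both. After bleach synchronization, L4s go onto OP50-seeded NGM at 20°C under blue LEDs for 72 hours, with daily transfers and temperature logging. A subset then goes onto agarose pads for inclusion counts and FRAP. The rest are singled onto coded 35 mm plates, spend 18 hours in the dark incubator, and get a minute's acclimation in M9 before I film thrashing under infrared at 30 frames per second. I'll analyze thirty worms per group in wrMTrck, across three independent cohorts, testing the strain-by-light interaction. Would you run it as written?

Measuring movement while neurons carry inclusions requires the inclusions to be present during filming, so the order of the steps deserves as much attention as the controls.

Prolonged blue light can stress worms and warm plates, but temperature logging and illuminated Cry2olig-only animals address those effects. Unilluminated siblings account for the burden of expressing TDP-43, and the strain-by-light interaction is the appropriate comparison. Daily transfers prevent starvation and confusion with progeny. Infrared filming avoids provoking a blue-light escape response, and 30 frames per second is ample for thrashing at roughly two cycles per second.

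The 18 hours in darkness are more troubling. Cry2olig clustering is reversible, with clusters dispersing over roughly tens of minutes to a few hours after illumination stops. TDP-43 assemblies may mature into persistent aggregates during 72 hours of induction, but that cannot be assumed, especially at low expression, and neurons would also have time to clear them. Findings on whether such inclusions dissolve in darkness vary between laboratories. Inclusions are counted before this interval, whereas movement is measured after it. FRAP does not bridge the gap, because slow exchange over minutes does not establish survival overnight.

The filmed worms could consequently have far fewer inclusions than their imaged siblings. Normal thrashing might then reflect recovery and be misread as evidence that inclusions are harmless. Poor thrashing might reflect lasting damage in neurons that no longer contain them. Neither outcome would securely answer the stated question, however consistent the three cohorts were.

The plan should be run with one scheduling change: keep the illuminated groups under the same blue light on their coded plates until just before the M9 acclimation, and take the imaging subset at that same endpoint. Singling all groups 18 hours before the end of the 72-hour exposure preserves both the light dose and the settling period, with unilluminated siblings remaining dark. How many inclusions would disappear overnight is uncertain, but the risk is substantial, and this schedule very likely ensures that the counts describe the animals being filmed.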